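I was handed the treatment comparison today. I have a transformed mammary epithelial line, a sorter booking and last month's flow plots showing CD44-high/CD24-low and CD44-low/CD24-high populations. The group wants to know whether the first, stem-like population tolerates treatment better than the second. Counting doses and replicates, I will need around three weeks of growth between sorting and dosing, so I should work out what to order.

My instinct is to buy mammosphere medium and keep serum away. But its reputation comes from suspension culture, where stem-like cells take over mostly because the others die. That tells me nothing about holding a state. Once attached in it, stem-like cells can give rise to epithelial CD44-low/CD24-high cells inside two weeks, and my non-stem flask would die off. A cleaner sort would fix neither problem.

So serum goes on the order, since both fractions can stay true for about a month as attached cultures in complete medium.

1. I will collect both at better than 99.5% purity.
2. I will grow them attached in 1:1 DMEM:F12 plus 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin, 0.5 µg/mL hydrocortisone and penicillin/streptomycin. Puromycin at 1 µg/mL goes in only if our line is resistant.
3. There is no established seeding density or splitting schedule, so my counts for each fraction will set those.
4. Every week, and again at dosing, I will run CD44/CD24 beside parental cells. I want the stem-like culture to look mesenchymal, with vimentin and without cytokeratin 14. If CD24 creeps up or epithelial patches form, I will check the medium before rebooking the sorter.
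5. I will put spare cells into ultralow-attachment 96-well plates at 5,000 per well, wait seven days, then dissociate and replate. I expect fresh spheres from the stem-like fraction and only tiny clumps from the other.

How far can I trust this? Support is thin, other groups have had mixed outcomes, and I cannot credit serum alone when the recipes differ in several ingredients. Something like MEGM with pituitary extract might also work. I will first give both fractions 14 days in each candidate medium and judge viability, markers and appearance myself.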